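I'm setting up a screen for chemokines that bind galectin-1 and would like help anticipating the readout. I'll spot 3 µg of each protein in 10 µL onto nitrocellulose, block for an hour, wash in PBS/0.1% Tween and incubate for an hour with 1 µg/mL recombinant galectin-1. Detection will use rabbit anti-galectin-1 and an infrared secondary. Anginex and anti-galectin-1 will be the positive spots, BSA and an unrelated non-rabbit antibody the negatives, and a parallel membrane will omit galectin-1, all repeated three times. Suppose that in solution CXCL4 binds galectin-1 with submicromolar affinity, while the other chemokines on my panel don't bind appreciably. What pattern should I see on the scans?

Galectin-1 at 1 µg/mL is roughly 70 nM in subunits. A dissociation constant of 100–900 nM would give roughly 7–40% occupancy of accessible CXCL4. A 3 µg spot contains nearly 400 pmol, so even a small active fraction should capture enough for infrared detection. Dissociation during washes will reduce the signal, but dense ligand, rebinding and the galectin dimer all favour retention.

Nitrocellulose could alter CXCL4 and create an artificial binding surface. Since CXCL4 is assumed to bind in solution, that would affect intensity without making the positive call wrong. Losing the signal would require almost every binding site to be hidden or damaged, which is unlikely for a heavily loaded, disulfide-stabilised protein.

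Densely spotted basic chemokines could also retain some acidic galectin-1 nonspecifically, and BSA would not model this. Physiological salt, Tween, blocking and the low probe concentration should keep such binding well below the specific signal, although faint spots are possible.

The scans should therefore show a clear CXCL4 spot and a positive anginex spot, with the other chemokines, BSA and the unrelated antibody at or near background. Without galectin-1, the CXCL4 and anginex signals should disappear. If the spotted anti-galectin-1 is the rabbit antibody, it will be bright on both membranes because the secondary binds it directly. That is expected, and it makes anginex the informative control for galectin-1 binding.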